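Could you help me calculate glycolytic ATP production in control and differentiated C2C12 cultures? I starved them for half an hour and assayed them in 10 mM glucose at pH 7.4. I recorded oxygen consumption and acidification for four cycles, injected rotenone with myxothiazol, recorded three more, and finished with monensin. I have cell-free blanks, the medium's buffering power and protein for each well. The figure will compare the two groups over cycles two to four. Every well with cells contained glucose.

Subtract respiratory acid from total proton production before converting anything to ATP. Your cells were respiring during the cycles you want, and their CO₂ acidified the medium. Differentiation can change respiration, so raw acidification could suggest a glycolytic difference that does not exist.

Sugar-free control wells become necessary when maximum capacity is estimated from acidification after respiratory inhibitors and monensin. Under those conditions, an apparent glycolytic rate can persist without sugar. Cycles two to four precede your first injection, so that floor does not apply, and your plate has everything needed.

1. Check that cycles two to four are stable. Average them for each well, and subtract the matching cell-free readings from both signals.
2. Divide acidification, in mpH/min, by buffering power, in mpH/pmol H⁺. This gives total proton production in pmol/min.
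3. Find mitochondrial oxygen consumption by subtracting the steady oxygen rate after rotenone and myxothiazol from your baseline oxygen rate. This uses only the oxygen signal from the inhibited period.
4. Multiply mitochondrial oxygen consumption, in pmol O₂/min, by 0.95, the approximate factor for glucose at pH 7.4. Subtract this respiratory acid from total proton production.
5. Convert the remainder at one ATP per proton and divide by the well's protein. This gives ATP from glycolysis to lactate, in pmol/min/µg. The conversion suits glucose and assumes negligible growth during the assay.
6. Average replicate wells within each independent experiment, then compare control and differentiated cultures across experiments.

Label the results as basal rates, and state the buffering power and respiratory factor in your methods. You can prepare the figure from these values without another plate or any further background subtraction.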